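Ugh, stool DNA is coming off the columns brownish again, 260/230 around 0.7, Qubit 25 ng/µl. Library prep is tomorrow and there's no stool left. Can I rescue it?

Yes, very probably. The colour suggests stool inhibitors, and the low ratio may also reflect guanidine carryover.

Keep half in reserve and pass the rest through an inhibitor removal column, such as Zymo OneStep. Follow with 1.8 volumes of AMPure or similar beads, wash twice with fresh 80% ethanol, dry briefly and elute in 20 to 30 µl of 10 mM Tris. Without the column, use beads alone and repeat if colour remains.

Repeat the Qubit, then run 16S qPCR neat and at 1:10 if there's time. A gap well under 3.3 cycles suggests lingering inhibition.

Dilution is your fallback, since many kits accept 1 to 10 ng with extra PCR cycles. If it amplifies properly, go ahead even with an imperfect 260/230.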